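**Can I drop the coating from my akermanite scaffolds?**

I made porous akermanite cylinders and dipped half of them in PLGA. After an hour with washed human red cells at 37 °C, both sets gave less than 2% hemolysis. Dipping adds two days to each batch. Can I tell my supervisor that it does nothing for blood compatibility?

**Best answer:** The customary one-hour test stops while akermanite is still changing the medium. Scaffolds that tie then can differ by tens of percentage points a day later. Run separate triplicates for 1 and 24 hours, each time with its own saline negative, water-lysed positive and cell-free scaffold blanks, since cells also deteriorate unaided. From blank-corrected supernatant absorbances, calculate hemolysis (%) = 100 × (sample − negative)/(positive − negative). Report both times and judge the coating at 24 hours. Evidence for delayed lysis is limited, so let your own tubes decide.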